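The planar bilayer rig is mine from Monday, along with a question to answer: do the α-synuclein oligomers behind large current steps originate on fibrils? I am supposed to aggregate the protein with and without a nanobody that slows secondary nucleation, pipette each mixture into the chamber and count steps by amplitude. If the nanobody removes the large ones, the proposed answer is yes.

A current step requires a working oligomer, and the nanobody will be in contact with everything I hope to count. That worries me. In vesicle calcium assays of recombinant Aβ42, the secondary-nucleation inhibitor BRICHOS R221E suppresses the most permeabilising oligomers after formation. I don't know whether our nanobody does likewise, but if so, a quiet trace would say nothing about origin.

My first recordings will therefore use one untreated midpoint sample, divided and briefly incubated with either buffer or the working dose of nanobody. I'll record nanobody alone too, and keep large and small steps separate.

If the steps persist, reduced formation becomes the better reading, and I'll confirm the route with seeds.

If they decline, I need three lines of evidence. I'll fit step counts with fibril growth across protein concentrations, permitting primary nucleation. I'll see whether sonicated seeds favour large steps relative to unseeded reactions. I'll also try an unrelated secondary-nucleation inhibitor. Unless those converge, my report will say only that the nanobody reduces bilayer permeabilisation.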